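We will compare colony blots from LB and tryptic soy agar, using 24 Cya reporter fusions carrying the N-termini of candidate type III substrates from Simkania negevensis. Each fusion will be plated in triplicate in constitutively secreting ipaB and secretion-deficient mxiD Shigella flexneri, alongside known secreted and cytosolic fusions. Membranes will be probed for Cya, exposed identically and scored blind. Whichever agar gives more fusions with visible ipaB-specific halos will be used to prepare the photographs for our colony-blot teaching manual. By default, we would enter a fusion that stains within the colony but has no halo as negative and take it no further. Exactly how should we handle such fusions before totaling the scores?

Let's start with what a stained colony without a halo tells us. The fusion is being made, at least its Cya portion, but too little reaches the surrounding membrane to be seen. Entering it as negative assumes that the blot could have shown a halo, that both agars were judged alike, and that any secretion we miss would not alter our choice. The known secreted fusion checks the first point, and identical exposures, triplicates and blind scoring cover the second.

The third deserves a harder look, because a real Simkania substrate could easily lack its chaperone in Shigella or carry a signal that is poorly recognized. Suppose several fusions are secreted weakly, and tryptic soy agar actually supports more secretion, but its larger colonies cover the faint halos. We would score those fusions as negative and choose LB, although tryptic soy was the better medium for export. That would mislead us if we were cataloguing effectors or measuring secretion. But we are choosing an agar for teaching photographs, and a halo hidden under a colony is of no use in a photograph. LB would be the right winner, and demonstrating the hidden secretion in culture supernatants would not add one visible halo to either total.

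Could one agar instead win by promoting lysis, turning these stained colonies into false positives? General leakage should also produce halos around the mxiD colonies, and leakage peculiar to ipaB should show up with the cytosolic fusion, so we already have the means to recognize both. As for a fusion that stains without a halo on both agars, it adds nothing to either total and cannot change the ranking.

We may well be passing over some true substrates, but that poses no real risk to this decision. We enter these fusions as negative on the agar concerned, take them no further, and total the scores as planned.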